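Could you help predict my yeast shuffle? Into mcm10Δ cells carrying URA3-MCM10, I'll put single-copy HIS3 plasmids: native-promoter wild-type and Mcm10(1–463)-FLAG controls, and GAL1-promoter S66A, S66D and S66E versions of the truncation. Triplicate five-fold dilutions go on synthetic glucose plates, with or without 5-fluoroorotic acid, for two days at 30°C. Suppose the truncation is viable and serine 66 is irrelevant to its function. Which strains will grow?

A plasmid shuffle tests whether the incoming plasmid supplies enough functional protein once URA3-MCM10 is lost. Without 5-fluoroorotic acid (5-FOA), every strain can keep that covering plasmid. With 5-FOA, only cells that have lost it can grow, so survival depends on expression from the HIS3 plasmid.

Here the constructs differ in promoter as well as sequence. The controls use the native promoter, which works on glucose, whereas all three serine 66 variants use GAL1, which glucose strongly represses. Leaky expression could rescue them only if it supplied enough Mcm10 for every round of replication. From a single-copy plasmid on glucose, that is unlikely, especially for visible growth within two days. Any protein present at plating would soon be diluted or degraded.

The substitutions could also destabilise the truncation, making missing protein look like a requirement for serine 66. That would take a substantial loss of protein, which is unlikely from changing a functionally irrelevant residue in the N-terminal region, outside the conserved DNA-binding core. Repression is a much stronger reason to expect missing protein, and it affects all three variants equally.

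All five strains should therefore grow without 5-FOA. On 5-FOA, the native-promoter wild type and Mcm10(1–463)-FLAG should grow, while S66A, S66D and S66E should show little or no growth, even though serine 66 is irrelevant. To test the residue, the substitutions should be made in the native-promoter truncation, with expression checked by FLAG immunoblot, and all five strains should then grow on 5-FOA. Alternatively, the shuffle can be run on galactose with an unmutated GAL1-driven truncation as the matched control, although overexpression could mask a partial defect or itself impair growth.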